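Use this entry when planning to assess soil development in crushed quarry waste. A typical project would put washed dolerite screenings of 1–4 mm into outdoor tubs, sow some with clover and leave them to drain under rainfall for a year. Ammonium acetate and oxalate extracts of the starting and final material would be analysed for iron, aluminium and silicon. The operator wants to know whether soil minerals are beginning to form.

The starting material is crushed rock, which itself partly dissolves in both reagents. Finer crushed silicates can yield less after long leaching than before, turning "final minus initial" negative. The drop may reflect consumption of fines and damaged faces, or else glass, carbonate and old weathering products washing out, ageing or acquiring coatings. For these coarser screenings, anticipate a drop and check.

1. Leach a small pilot before paying for extra controls. Extract triplicates with reagent blanks beforehand, after a few months and at its end.
2. Tabulate initial and final yields side by side. Lower yields reveal a moving baseline, while unchanged or higher ones can still hide losses behind new products.
3. If yields drop, try comparing clover tubs with replicated bare tubs exposed equally long. This shows only the relative effect of clover.
4. Examine grain surfaces, because extraction alone cannot establish new minerals.
5. Give the operator acetate-extractable and oxalate-extractable pools, and describe any difference from the starting waste as a net change in extractability.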